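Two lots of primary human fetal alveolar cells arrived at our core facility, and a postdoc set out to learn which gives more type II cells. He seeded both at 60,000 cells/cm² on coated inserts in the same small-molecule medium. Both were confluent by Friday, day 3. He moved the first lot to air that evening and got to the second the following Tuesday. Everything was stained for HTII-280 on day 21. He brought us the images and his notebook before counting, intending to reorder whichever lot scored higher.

The notebook shows a difference in handling that could decide the ranking. One lot had three days submerged, and the other had seven. Type II cells continue to accumulate after the monolayer closes, and they accumulate better while covered with medium. The first lot lost that advantage, so a lower count would not establish that it is poorer. Lifting both on day 3 would be consistent, but could hide what either can produce.

We advised him to run both again and stain submerged inserts on days 3, 7, 14, and 21. At each point, he should divide HTII-280+ cells by total nuclei and multiply by 100, also noting positive cells per area. He should schedule each lot's lift for its plateau, expected within days 7–14 and probably toward the end. That window comes from limited work with one cell source, which is why each lot needs checking.

After a further 7–14 days in air to develop junctions and surfactant production, he can compare the lots at the same culture age and place his order.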